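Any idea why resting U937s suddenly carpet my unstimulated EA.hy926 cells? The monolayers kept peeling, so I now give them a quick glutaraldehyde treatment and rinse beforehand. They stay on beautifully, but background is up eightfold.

It's almost certainly the glutaraldehyde. Aldehyde fixation can make endothelium much stickier, possibly by cross-linking or exposing binding sites. Glutaraldehyde also leaves reactive aldehydes that survive rinsing and grab proteins on the U937s.

I'd return to live monolayers. To stop the peeling, check that your plates are tissue culture treated, coat with gelatin or fibronectin, and wash gently with warm buffer containing calcium and magnesium.

Fixation doesn't raise binding in every system, so compare live, fixed and fixed-then-quenched wells, with and without TNF applied before fixation. Quench with 100 mM glycine in PBS for 20 to 30 minutes, wash three times, then block with 1% BSA for an hour. If the live unstimulated wells are carpeted too, try fresh U937s and test for mycoplasma.

If you must fix and quenching isn't enough, try 1 to 2% paraformaldehyde for 10 minutes and quench again. This can also raise binding, so use it only if background and TNF response match the live wells.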